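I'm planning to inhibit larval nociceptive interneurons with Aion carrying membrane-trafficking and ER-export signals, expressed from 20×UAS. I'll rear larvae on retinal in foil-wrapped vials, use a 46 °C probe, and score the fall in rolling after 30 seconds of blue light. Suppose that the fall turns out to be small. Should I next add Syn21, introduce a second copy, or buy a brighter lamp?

All three options assume that a small change means too little intervention. But a difference also shrinks when its starting point falls, and that becomes possible when a protein engineered for better delivery is produced at full strength. Beyond the amount needed, it may interfere with normal function even while inactive.

For you, that would mean larvae that already roll poorly when they leave the foil, with little response left for light to remove. You would read this as weak silencing, and adding Syn21 or another copy could make it worse.

The likelier next move is downward. Trafficking-enhanced Aion needs less expression than its parent, and in these cells 20×UAS impairs baseline nociception while 5×UAS is sufficient to silence. The cause is unknown, with dark conductance, stray light and cellular stress all candidates.

First compare unilluminated, retinal-fed larvae with both parental controls and no-retinal siblings. If their rolling is reduced, rule out light leaks and switch to 5×UAS, for example pUAST-attB at attP2. Recheck the baseline, then give 460 nm light at 0.08 mW/cm² for 30 seconds, expecting reduced rolling rather than none. Consider more expression only if the larvae start out normal and are still inadequately silenced.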